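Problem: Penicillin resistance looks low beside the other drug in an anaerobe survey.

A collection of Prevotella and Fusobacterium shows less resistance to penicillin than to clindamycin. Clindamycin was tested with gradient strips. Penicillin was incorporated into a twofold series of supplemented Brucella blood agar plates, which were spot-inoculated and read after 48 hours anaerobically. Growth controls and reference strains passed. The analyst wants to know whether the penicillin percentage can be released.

Diagnosis: Establish which test produced the figure in question. A low penicillin rate in fastidious anaerobes is suspect when it comes from gradient strips, because their readings tend to run low and can put resistant isolates in the susceptible category. In that circumstance, the susceptible isolates need confirmation by agar dilution.

In this survey, strips were used only for clindamycin. The penicillin plate series is itself reference agar dilution, and its controls were satisfactory, so strip bias cannot explain the result. The difference between the drugs is not evidence of a fault either, since resistance to them arises through different mechanisms.

Action: Release the penicillin result in the normal way. Classify each isolate with the laboratory's stated breakpoint, divide the number resistant by the number tested, and attach a binomial confidence interval. Give counts for each genus, because the mix of organisms affects a pooled percentage. State the testing method beside each drug. The penicillin figure needs no additional testing, upward adjustment or warning about underestimation.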